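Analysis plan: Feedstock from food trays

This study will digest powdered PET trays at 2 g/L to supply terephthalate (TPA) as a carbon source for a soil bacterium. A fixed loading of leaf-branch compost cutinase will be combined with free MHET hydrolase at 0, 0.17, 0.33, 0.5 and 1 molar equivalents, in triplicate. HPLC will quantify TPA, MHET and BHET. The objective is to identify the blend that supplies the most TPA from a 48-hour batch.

Dose responses will be analyzed separately at 12, 24, 36 and 48 hours. Pooling or extrapolating could conceal a reversal, because MHET hydrolase can interfere immediately but relieves product inhibition late. Conversion may thus decline with dose at 24 hours, despite rising purity, before an intermediate optimum develops.

Conversion will equal summed product moles × 192.2 g/mol / initial PET mass. Values below the time-matched cutinase-only control will indicate net interference. Selection will use 48-hour yield, defined as conversion × TPA mole fraction. Because reports are inconsistent, an independent dose series will test the choice.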